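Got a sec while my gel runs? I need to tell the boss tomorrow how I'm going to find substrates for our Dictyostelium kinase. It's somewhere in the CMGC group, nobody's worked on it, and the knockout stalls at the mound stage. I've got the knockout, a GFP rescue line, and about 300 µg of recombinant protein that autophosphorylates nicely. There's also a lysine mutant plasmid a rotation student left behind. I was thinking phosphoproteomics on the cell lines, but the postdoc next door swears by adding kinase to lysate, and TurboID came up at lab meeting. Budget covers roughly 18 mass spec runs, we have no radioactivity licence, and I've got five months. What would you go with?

I'd go with phosphoproteomics on the cell lines, then use your recombinant protein to test which hits are direct. Lysate alone shows what the kinase can phosphorylate, which may not happen in cells, and TurboID finds neighbours.

1. In month one, sequence the student's whole plasmid and build a catalytic aspartate to asparagine version alongside. Lysine mutants are usually close to dead, but in a divergent DYRK (a CMGC family) they can keep about half their activity. If yours has unusual motifs or large core inserts, add an activation-loop mutant too, such as tyrosine to phenylalanine. Make lines matching your GFP rescue in vector and expression, check activity in GFP pulldowns, and choose a mutant close to a mock pulldown. If a truly dead kinase rescues development, switch to TurboID or GFP pulldowns to find partners.

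2. In month two, develop the cells on filters and harvest just before the lines diverge, probably at 8 to 10 hours. Any later and you'll mostly measure the stall. Lyse in hot SDS or 8 M urea with inhibitors, since Dicty is rich in proteases, and bank about 1 mg per sample, plus spares. Spend two runs piloting the phosphopeptide enrichment.

3. In month three, spend twelve runs on knockout, wild-type rescue and dead rescue, with four independent developments each, using label-free DIA. Ask about TMT too, as multiplexing might pay for total protein measurements to catch abundance changes.

4. In months four and five, shortlist sites that fall in both the knockout and dead rescue. A following proline is encouraging for a CMGC kinase, but don't require it. Test five to ten candidates as purified fragments alongside alanine mutants, using about 100 ng of kinase per reaction. Phos-tag gels or ATPγS with alkylation and a thiophosphate ester antibody avoid radioactivity. Keep the last four runs for confirming sites.

If the lines won't develop synchronously, the postdoc's method becomes the better bet. Use FSBA-treated, desalted knockout lysate to silence endogenous kinases, and compare active with verified dead enzyme, since a half-active control limits the contrast to about twofold. Either way, freeze your protein in single-use aliquots now.

Tell the boss to expect a ranked candidate list and, with luck, one to three validated substrates.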